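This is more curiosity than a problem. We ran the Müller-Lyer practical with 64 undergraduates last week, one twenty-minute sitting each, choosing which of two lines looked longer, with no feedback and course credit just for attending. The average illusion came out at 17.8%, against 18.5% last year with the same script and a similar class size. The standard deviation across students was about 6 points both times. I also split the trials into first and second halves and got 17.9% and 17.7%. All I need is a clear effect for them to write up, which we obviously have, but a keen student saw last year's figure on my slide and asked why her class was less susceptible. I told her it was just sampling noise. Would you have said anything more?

Your answer was right, and I'd only have added the arithmetic. With a standard deviation of 6 and 64 students, each class mean has a standard error of 0.75 points, and the difference between two classes has one of about 1.06. A gap of 0.7 or more would therefore turn up about half the time between equally susceptible classes.

She might enjoy working that out herself. For next year's slide, put 95% confidence intervals on the means (about 1.5 points either way) so students can see how well the years agree.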